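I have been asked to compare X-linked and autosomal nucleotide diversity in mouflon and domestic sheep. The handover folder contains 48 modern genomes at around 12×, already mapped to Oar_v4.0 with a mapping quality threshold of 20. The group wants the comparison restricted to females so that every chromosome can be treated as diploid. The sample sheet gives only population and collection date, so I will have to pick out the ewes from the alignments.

Everything downstream depends on that list, and the human female threshold of 0.80 could nearly empty it. On this reference, even well-covered ewes have X-to-autosome coverage around 0.74, with rams around 0.42.

I'll calculate Rx by dividing X reads per base by each autosome's reads per base and averaging, with SE = SD/√26. Then I'll plot all animals and set boundaries between the two clusters. Provisionally, an interval of Rx ± 1.96 SE wholly above 0.65 means female, and one wholly below 0.50 means male. Only the female calls will enter my diversity estimates.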